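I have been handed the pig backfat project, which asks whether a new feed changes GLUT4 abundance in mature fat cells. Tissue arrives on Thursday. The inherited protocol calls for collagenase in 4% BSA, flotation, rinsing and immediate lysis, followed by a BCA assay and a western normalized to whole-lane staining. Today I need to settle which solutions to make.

That is a lot of albumin beside such protein-poor cells. My first instinct is to add rinses, but even three more could leave enough to pad my denominator and depress the GLUT4 ratio. I might also mistake antibody stuck to albumin, just above GLUT4, for my target.

Since I am lysing immediately, I will make both the collagenase solution and the rinses without BSA. I have only weak grounds to expect equal yield, so I will try Thursday's first piece in both formulations, compare the cells recovered, and blot for BSA.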